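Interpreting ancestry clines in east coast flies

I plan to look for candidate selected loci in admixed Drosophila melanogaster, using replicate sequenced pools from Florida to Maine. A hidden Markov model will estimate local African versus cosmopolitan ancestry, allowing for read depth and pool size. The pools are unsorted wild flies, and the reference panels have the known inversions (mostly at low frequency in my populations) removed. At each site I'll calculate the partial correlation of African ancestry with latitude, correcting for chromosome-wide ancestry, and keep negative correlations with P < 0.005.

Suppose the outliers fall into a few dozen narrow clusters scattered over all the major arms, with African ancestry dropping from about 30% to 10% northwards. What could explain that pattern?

The telling detail is that the clusters are narrow and scattered. Unsorted pools still contain inversions, some of them clinal, and these can carry blocks of one ancestry. If they drove the result, though, outliers should concentrate around known breakpoints or stretch over megabases. Mostly rare inversions also could hardly supply a 20-point ancestry shift, which would need a frequency change at least that large. They are a poor explanation here.

Since you have also corrected for the chromosome-wide cline left by admixture history, the natural biological explanation is spatially varying selection at many separate loci. African alleles would be favoured in the warm south, or cosmopolitan alleles in the north, with recombination since admixture narrowing the signal around each target. Plausible traits include cold tolerance, diapause, metabolism and developmental timing.

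Treat each cluster as one candidate locus, since neighbouring sites are linked and some clusters will pass P < 0.005 by chance. Rank them by slope and agreement between replicate pools, then examine the genes under the strongest peaks.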